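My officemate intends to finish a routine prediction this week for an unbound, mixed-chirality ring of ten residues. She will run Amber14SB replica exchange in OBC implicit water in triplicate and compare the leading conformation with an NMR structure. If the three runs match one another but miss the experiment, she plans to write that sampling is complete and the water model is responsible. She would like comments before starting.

That conclusion would not follow. Her protocol often works, but cyclic peptide repeats in implicit solvent agree more closely than different protocols do. They can settle on a non-native backbone while another sampler, given the identical force field and solvent, prefers something else.

Before blaming the water for a suspicious cluster, she should rerun with only the top temperature raised. A fall in its 300 K population well beyond the spread among her triplicates marks it as a trap. Persistence leaves the cause open, since heating does not correct an equilibrium bias.

For the prediction, she should combine protocols, because their errors tend to land in different basins. That means replica exchange in OBC with both Amber14SB and Amber96, each with eight 1 μs replicas across 300–455.5 K and swaps every 1 ps. It also means 10 μs each of Amber14SB/GBN2 and Amber96/OBC simulated tempering, with eight temperatures across 300–500 K and moves every 6 ps.

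I recommend that she trim the first 10%, pool the 300 K frames in equal shares, align them, and apply HDBSCAN to backbone principal components holding 80% of the variance. The top cluster's centroid is the model to compare with NMR.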